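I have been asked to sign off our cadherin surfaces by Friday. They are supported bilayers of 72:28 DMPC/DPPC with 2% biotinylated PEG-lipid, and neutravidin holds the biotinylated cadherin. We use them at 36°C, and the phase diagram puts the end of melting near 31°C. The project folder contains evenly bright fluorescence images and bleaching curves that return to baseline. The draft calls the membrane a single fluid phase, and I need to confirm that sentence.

I should image one bilayer by atomic force microscopy (AFM) before and after adding neutravidin, keeping it at 36°C. Our margin is only about five degrees, and that close to melting, protein binding can apparently create gel domains. The diagram describes lipids without protein, as would a bare scan. The folder cannot settle it either, since domains below optical resolution leave the image even, and anchors travel around them to refill a bleached spot.

Here is my order of work.

1. I will prepare our mixture, neighbours at 60, 80 and 90% DMPC, and pure DMPC as a fully fluid reference. Support, anchor fraction and temperature must match, and fluorescence should show comparable protein loading.

2. I will scan bare fields about 3 µm wide, add our normal protein dose in the liquid cell, wait an hour and rescan. If Friday comes too quickly, this is the step I keep.

3. I will bleach labelled protein on each composition with a brief, uniform circular spot of radius w. The intensities give the mobile fraction, R = (final − postbleach)/(prebleach − postbleach), and the half-time t gives D = 0.224w²/t.

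4. I will plot both against composition to find where D levels off. Plateau D with R near one fits a single fluid phase. Reproducibly lower D with full recovery suggests obstacles, and the drop might be only a sixth or so, so I need replicates. If both fall, the fluid is becoming disconnected.

5. New features could be protein clusters, so I will scan coated pure DMPC too, and see whether features on our mixture vanish on warming and return on cooling.

The evidence for this effect is narrow, and gel identity is inferred, so our own measurements must decide. For now, the draft should say "mobile ligands in a connected fluid phase that may contain gel nanodomains." If we need one phase, I will move us well inside the plateau.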